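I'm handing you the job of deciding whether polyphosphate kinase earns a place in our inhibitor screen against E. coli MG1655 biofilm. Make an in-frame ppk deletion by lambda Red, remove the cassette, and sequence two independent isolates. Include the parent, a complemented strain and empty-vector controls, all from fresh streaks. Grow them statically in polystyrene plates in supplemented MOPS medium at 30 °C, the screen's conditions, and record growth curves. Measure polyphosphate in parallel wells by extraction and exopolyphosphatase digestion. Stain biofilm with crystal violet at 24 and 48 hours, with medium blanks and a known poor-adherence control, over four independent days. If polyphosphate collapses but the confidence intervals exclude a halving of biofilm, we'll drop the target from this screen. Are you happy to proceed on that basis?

Dropping a useful target is the costly mistake here, so let's consider how the deletion could leave biofilm looking normal when an inhibitor would reduce it. One route is residual polyphosphate. MG1655 lacks the second kinase family found in organisms such as Pseudomonas, and we measure the polymer directly. Levels can be low in unstressed cells, but the rule requires a demonstrated collapse, so an undetectable parental signal would not trigger rejection.

Another route is genetic. The ppk gene shares an operon with ppx, and disturbing the downstream exopolyphosphatase could complicate interpretation. An in-frame deletion with the cassette removed limits that risk, while complementation tests whether any phenotype belongs to ppk. Suppressors are harder to see, because complementation says little when there is no defect to rescue. Still, two independent isolates, fresh streaks and growth curves make it unlikely that hidden compensation would erase a large effect in both.

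Could the assay be too insensitive? MG1655 can be a modest biofilm former, and background staining might conceal a decrease. The blanks and poor-adherence control show whether we have room to detect one, and noisy results would widen the intervals, preventing us from excluding a halving. Two time points help distinguish delayed attachment from a lasting defect, while growth curves flag a general fitness problem.

We should also ask whether the conclusion travels too far. Polyphosphate may matter more under starvation, flow or antibiotic exposure, and crystal violet reports attached biomass rather than survival. However, we are using the screen's own medium, surface and temperature, and deciding only about this screen. Sudden inhibition can differ from permanent deletion, but complete loss of the enzyme is a reasonable test of what a selective inhibitor could achieve over one or two days.

I am happy to proceed as planned. If polyphosphate collapses and the intervals exclude a halving, I am fairly confident that dropping the target carries little risk of losing useful hits under these conditions.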